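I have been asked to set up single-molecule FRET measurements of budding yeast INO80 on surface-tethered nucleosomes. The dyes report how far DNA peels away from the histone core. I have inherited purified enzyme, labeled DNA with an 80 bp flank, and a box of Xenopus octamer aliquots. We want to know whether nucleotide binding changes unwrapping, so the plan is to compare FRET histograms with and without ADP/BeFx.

Before booking the microscope, I need different octamers. Frog histones seem to hold yeast INO80 in a ground state, so the histograms could overlap even if the analog promotes unwrapping on the enzyme's own substrate. Watching single molecules won't fix that. A short-flank control won't warn me either, because flank sensing survives the mismatch.

I'll assemble nucleosomes with yeast H2A, H2B and H3. Frog H4 can stay, since it matters twofold at most. Replacing only the dimers would leave sliding roughly sevenfold too slow.

First I'll compare both substrates on identical DNA in a bulk sliding assay, using 40 nM enzyme, 10 nM nucleosomes and 1 mM ATP at 10°C. I expect the yeast version to move tens of times faster. Then I'll record both histograms on that version, keeping good low-FRET traces with an active acceptor.

The expectation of extra unwrapping rests on structures with an analog and artificial positioning DNA. Running the frog sample alongside will show whether histone source matters at our dye positions.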